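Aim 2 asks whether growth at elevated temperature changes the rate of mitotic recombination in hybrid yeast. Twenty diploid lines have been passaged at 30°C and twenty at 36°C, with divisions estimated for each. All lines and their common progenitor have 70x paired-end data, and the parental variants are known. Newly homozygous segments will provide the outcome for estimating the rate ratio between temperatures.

The primary outcome will include only segments with at least ten consecutive SNPs homozygous for the same parent, assessed before merging. Calls based on fewer, particularly two or three, can be correlated genotyping errors even at this depth. A false background in both groups would pull the ratio toward one, while an uneven background could create a temperature effect.

Both groups will share one panel of universally callable markers heterozygous in the progenitor. Deletions and chromosome losses will be identified by coverage and set aside.

Because support for ten is limited to one hybrid and older software, we will calibrate before comparing temperatures. Three lines per group will each supply a fully sequenced tetrad. Segments showing 4:0 segregation will pass, and those showing 2:2 or 3:1 will fail. After computing failure fractions by SNP count, we will fix the lowest threshold that retains no failures and use it for all forty lines.

Each rate will equal accepted segments divided by summed divisions, with uncertainty in the ratio estimated by resampling lines. We will also present ratios at alternative thresholds. Conclusions will cover detectable segments, which omit many short conversions and need not each represent one repair event.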